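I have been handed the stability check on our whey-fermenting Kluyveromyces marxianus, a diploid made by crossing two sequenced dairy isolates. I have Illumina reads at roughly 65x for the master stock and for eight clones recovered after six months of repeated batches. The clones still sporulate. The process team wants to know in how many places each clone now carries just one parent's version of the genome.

I could total every homozygous run, but one misaligned stack of reads can fake two or three adjacent calls. Good depth, unique mapping and indel realignment won't guarantee against that. I'll require ten consecutive SNPs and leave anything smaller uncounted until it is independently verified. That threshold comes from a different yeast, so I need my own calibration. I'll sequence complete tetrads from several clones, since haploids are easier to genotype. If both alleles turn up among the four spores, the clone was still heterozygous. My final minimum will be the lowest SNP count from which every tested tract upward segregates 4:0.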